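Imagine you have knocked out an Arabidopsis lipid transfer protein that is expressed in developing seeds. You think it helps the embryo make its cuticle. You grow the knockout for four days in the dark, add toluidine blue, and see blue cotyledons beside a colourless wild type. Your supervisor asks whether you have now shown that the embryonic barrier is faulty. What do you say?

Those cotyledons have already been through germination. A well-sealed embryo can become a leaky seedling, so you must test the embryo itself. When? Wild type only starts keeping dye out around mid torpedo, although its cuticle looks complete at heart stage. Wait until both genotypes fill their seeds, but catch them before drying. Ease out plenty of undamaged embryos, dip them for one minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse five times. If knockouts stain more often while wild type stays largely clear, you have your evidence. If both stay clear, suspect a later failure.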